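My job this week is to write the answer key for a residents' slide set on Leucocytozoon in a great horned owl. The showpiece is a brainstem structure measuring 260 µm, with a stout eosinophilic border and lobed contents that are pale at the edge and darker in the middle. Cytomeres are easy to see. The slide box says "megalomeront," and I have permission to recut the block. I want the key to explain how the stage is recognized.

Copying that label could teach every resident to call a plugged vessel a megalomeront. The lobes may be separate meronts, with young ones outside and mature ones inside, and the border may be the vessel itself. Its identity is what I most need to establish.

I will request consecutive 2 µm sections for H&E, hybridization and alpha-smooth muscle actin. For actin, I will use pH 6 citrate retrieval at 97 °C for 20 minutes, then clone 1A4 at 1:500 for 30 minutes, adjusting the dilution against normal vessels on the slide.

A positive ring alone will not convince me, given that capsular myofibroblasts can stain. I also want vascular anatomy: flat or cuboidal lining cells, red cells within an intact border, and branches toward capillaries. With both, my answer becomes "intravascular meront cluster." If deeper cuts reveal a single enlarged host cell with a central body, the old label stands. With neither, I will put "large exo-erythrocytic structure, stage undetermined." Few clusters have been described, so I will include several levels for residents to judge themselves.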